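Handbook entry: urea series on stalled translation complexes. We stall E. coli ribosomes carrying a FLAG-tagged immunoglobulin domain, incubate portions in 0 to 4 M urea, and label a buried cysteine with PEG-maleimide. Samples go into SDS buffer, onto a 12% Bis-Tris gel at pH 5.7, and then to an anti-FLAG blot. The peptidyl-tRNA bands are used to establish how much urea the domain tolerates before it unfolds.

1. Run an unlabelled series first, because peptidyl-tRNA can migrate faster after intermediate urea concentrations, despite SDS. The dip resembles cleavage or unfolding.
2. Digest part of each incubated sample with RNase A and load it alongside. A level free-chain row shows that the shift depends on the tRNA. Otherwise, check for incomplete digestion, proteolysis or gel distortion.
3. Box bands lane by lane, since fixed boxes lose signal, and measure unfolding from labelled intensity fractions.
4. Record your own shift's size and range, because the evidence comes from one protein system.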